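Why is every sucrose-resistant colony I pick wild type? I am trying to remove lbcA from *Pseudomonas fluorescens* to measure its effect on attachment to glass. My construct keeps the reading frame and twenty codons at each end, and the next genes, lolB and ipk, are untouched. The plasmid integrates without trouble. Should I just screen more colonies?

Change the allele first. An in-frame deletion can still remove an internal promoter or destabilize the message, killing mutants by depriving them of essential LolB and Ipk.

Replace lbcA with aacC1 and its own promoter, facing the same way as the operon, without a terminator. Spare lolB's ribosome-binding site and start codon. Plate on sucrose with gentamicin, verify loss of vector and target, and never excise the cassette, which may be driving those genes.

This rests on one *P. aeruginosa* precedent with an untested mechanism, so check downstream transcripts against wild type.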